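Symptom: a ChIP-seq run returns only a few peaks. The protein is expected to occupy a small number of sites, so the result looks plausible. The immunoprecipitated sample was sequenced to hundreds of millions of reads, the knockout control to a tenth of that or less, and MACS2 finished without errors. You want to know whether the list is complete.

Most people first loosen the cutoff on the whole dataset. That mainly admits noise and leaves the depth mismatch in place. Although MACS2 scales the libraries, a very deep ChIP can yield only about half the peaks that a random fraction of it would.

1. Make about five random ChIP subsets before duplicate removal, each 1 to 1.5 times the control's depth. The fraction to keep is target reads divided by total reads. This step matters most.
2. Run each against the knockout at q = 0.05. If your original list is shorter, treat it as a diagnostic only.
3. Rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, taking fragment length L from strand cross-correlation.
4. Apply irreproducible discovery rate analysis to all pairs of relaxed lists, retaining peaks that consistently pass 0.01.

Agreement between steps 2 and 4 suggests that strict thresholds are not hiding sites. Otherwise, vary the subset depth and look for a stable list. Support comes from a single factor and an early MACS2 release, so let step 2 show whether your data are affected.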